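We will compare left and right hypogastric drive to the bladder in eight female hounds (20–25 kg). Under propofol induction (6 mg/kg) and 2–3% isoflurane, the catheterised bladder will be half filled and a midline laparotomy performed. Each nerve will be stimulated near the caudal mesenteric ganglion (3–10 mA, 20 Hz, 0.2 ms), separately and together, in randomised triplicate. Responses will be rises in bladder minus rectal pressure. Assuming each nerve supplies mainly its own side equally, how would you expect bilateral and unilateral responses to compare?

Expect left and right stimulation to give similar pressure rises, and bilateral stimulation to give roughly their sum, or about twice either alone.

If each nerve mainly supplies its own side, stimulating both recruits two largely separate territories of muscle acting on one fluid compartment. Addition will be approximate, because any overlap in innervation reduces the gain and pressure does not scale exactly with the amount of active wall. The rises should be modest and may be transient, since the hypogastric supply mainly contracts the bladder base and neck while relaxing the body.

Isoflurane might seem a concern because it suppresses evoked potentials, but that occurs largely in the brain and spinal cord. Here the efferent fibres are stimulated directly, bypassing those synapses. Some depression of ganglionic transmission or smooth muscle could lower the absolute pressures, but it would apply to left, right and bilateral trials in the same dog, and randomised triplicates spread any drift in anaesthetic depth across them. It should therefore leave the ratio largely intact, and the anaesthetic plan is suitable for this comparison.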